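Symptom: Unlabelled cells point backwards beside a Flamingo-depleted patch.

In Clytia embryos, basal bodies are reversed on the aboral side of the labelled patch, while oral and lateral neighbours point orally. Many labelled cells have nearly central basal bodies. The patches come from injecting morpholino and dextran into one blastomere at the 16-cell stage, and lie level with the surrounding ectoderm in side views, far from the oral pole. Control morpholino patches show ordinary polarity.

Likely cause: Flamingo depletion is affecting the neighbouring cells.

Reorientation becomes suspect when transplanted tissue heals badly, leaving a raised rosette bordered by elongated cells. Such a structure, or a protrusion produced in another way, can impose an aboral pole regardless of the gene being tested. These patches arose by injection and are flat, so that explanation does not apply. Read the result as a knockdown phenotype and quantify it normally.

Action: Segment the apical outlines and measure the displacement from each centroid to its basal body. Convert this to an angle with atan2(Δy, Δx), expressed relative to the oral direction. Report cells displaced by less than 1 µm as a separate, unpolarised fraction. For every embryo, calculate the circular mean and spread inside the patch and on its oral, lateral and aboral sides. Compare these with the control injections, taking the embryo as the replicate.

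Describe the outcome as loss of polarity in many depleted cells, with reversal of their aboral neighbours. The protocol needs no change.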